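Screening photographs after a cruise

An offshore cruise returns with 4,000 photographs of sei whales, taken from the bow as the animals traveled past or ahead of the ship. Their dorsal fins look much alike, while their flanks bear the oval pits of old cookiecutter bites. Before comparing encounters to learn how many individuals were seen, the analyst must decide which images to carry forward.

The customary screen accepts only close, broadside pictures of the entire fin, and so rejects some of the best scar evidence. Fin outlines distort at an angle, but sunken bites can become more legible, probably through shading. Carry forward any image with readable features, whatever its angle or distance, even if the fin is missing. Grade it by focus and contrast, and record angle and fin visibility in a separate score used only for fin comparisons. The oblique advantage rests on qualitative observation, so check how many confirmed matches those frames add in your collection.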